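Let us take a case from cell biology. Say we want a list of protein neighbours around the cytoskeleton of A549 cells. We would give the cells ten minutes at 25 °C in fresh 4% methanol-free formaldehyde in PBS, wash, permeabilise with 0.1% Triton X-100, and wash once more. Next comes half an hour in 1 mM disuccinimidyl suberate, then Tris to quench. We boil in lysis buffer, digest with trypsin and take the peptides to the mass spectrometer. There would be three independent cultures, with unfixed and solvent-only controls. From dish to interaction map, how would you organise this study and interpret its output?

We would run the workflow as described and expect a map of neighbours dominated by abundant cytoskeletal proteins. We would enrich crosslinked peptides by size exclusion, search for suberate links, control false discoveries separately for interprotein pairs, and keep those found in at least two cultures. Solvent-only samples expose false matches, while unfixed samples show what fixation preserves.

Might formaldehyde have used up the lysines? That would require extensive, lasting modification, but after only ten minutes most adducts are reversible and are lost on washing, leaving ample amines. We therefore read each link as two residues within roughly 30 Å, and draw our map with proteins as nodes and these proximities as edges.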